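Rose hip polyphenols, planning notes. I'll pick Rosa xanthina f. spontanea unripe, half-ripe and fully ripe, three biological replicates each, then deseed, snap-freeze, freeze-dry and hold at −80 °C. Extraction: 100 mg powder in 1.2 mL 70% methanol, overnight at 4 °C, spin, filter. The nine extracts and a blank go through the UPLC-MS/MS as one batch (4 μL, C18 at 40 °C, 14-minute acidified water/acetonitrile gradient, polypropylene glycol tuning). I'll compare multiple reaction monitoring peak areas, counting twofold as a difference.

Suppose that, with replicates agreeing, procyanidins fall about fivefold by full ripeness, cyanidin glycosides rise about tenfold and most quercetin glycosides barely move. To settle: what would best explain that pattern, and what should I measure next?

Each peak area tracks the extractable amount of one compound per unit dry mass, so I can compare that compound across stages. Procyanidins and cyanidin glycosides share precursors: leucoanthocyanidin reductase (LAR) and anthocyanidin reductase (ANR) supply procyanidin units, while the glycosyltransferase UFGT turns cyanidin into stable pigment. Quercetin branches off earlier, through flavonol synthase.

Could instrument drift imitate ripening? Ten injections take roughly three hours, over which response typically shifts by something like 10%, and retention times barely move. That cannot produce fivefold and tenfold changes in opposite directions while the quercetin glycosides hold steady. The pattern belongs to the fruit.

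The best explanation is that ripening redirects the late flavonoid pathway from procyanidins towards anthocyanins, with the flavonol pool largely maintained. This does not mean procyanidins are converted into pigment. Once their synthesis slows, the existing pool can be diluted by accumulating dry matter, or become less extractable through polymerisation and binding to cell walls.

Next I'll measure LAR, ANR, anthocyanidin synthase, UFGT and flavonol synthase transcripts by RT-qPCR, reserving snap-frozen tissue from the same replicates. I expect LAR and ANR to fall and UFGT to rise. I'll also quantify the main compounds against standards, record dry mass per hip, and run butanol-HCl assays on extracts and pellets, correcting for existing pigment, to see how much procyanidin has been diluted, bound or lost.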